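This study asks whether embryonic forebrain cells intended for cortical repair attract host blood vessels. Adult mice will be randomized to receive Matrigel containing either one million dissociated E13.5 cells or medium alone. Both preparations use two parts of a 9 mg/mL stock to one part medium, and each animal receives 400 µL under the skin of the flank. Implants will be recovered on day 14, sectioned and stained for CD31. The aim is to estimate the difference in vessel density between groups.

The carrier will remain at 6 mg/mL. Reducing Matrigel to about one fifth is worth considering when a very dense fetal suspension gels within a small cortical cavity, where richer mixes can produce variable fill and poor host contact. Even there, findings are inconsistent and call for a local titration. These implants are large subcutaneous plugs with just 2,500 cells per µL. They depend on the matrix to stay together until recovery, so the standard firm formulation is appropriate. We will verify beforehand that an aliquot sets at 37°C, and will use one lot throughout.

The primary outcome will be CD31-positive area divided by plug area, excluding the surrounding capsule. An observer blinded to allocation will outline five evenly spaced sections per plug and apply a fixed staining threshold. Sections will be averaged to give one value per mouse. Groups will be compared by Welch's t-test, with the mean difference and its 95% confidence interval reported. Because forebrain preparations contain endothelial cells, a donor label will be used to exclude donor-derived signal. Unrecovered plugs will be listed by group.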